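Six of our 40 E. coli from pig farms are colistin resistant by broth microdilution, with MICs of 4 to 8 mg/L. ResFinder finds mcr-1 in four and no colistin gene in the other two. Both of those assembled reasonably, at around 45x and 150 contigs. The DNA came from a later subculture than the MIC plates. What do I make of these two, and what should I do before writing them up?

My best bet is chromosomal resistance, which an acquired gene search won't detect. Loss of an mcr plasmid during subculture comes next, followed by a wrong MIC or mixed culture. An assembly miss is less likely at 45x, but is quick to exclude.

I'd work in this order:

1. Screen the raw reads against the current ResFinder database, covering all mcr families, and confirm the species. A convincing read hit means the assembly dropped or split the gene.

2. Run PointFinder, then compare pmrA and pmrB (often annotated basR and basS), phoP, phoQ and mgrB with those of susceptible isolates, ideally of the same ST. Many substitutions are harmless lineage variants, so discount any shared with susceptible strains.

3. Streak both the earliest stock and the sequenced subculture for purity, and confirm their identity. A little Proteus or Hafnia can make a culture look resistant.

4. Repeat the MICs on both in triplicate, using cation-adjusted Mueller-Hinton broth, colistin sulphate and untreated polystyrene plates without polysorbate. Include ATCC 25922 and the mcr-1 positive NCTC 13846. An MIC of 4 mg/L is only one dilution above the cutoff, so it may not hold.

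5. Run mcr PCR on the same suspensions, and freeze a pellet from each so that any resequencing matches the MIC.

If both cultures are resistant and mcr negative, a chromosomal mechanism is likely. If the original is resistant and PCR positive but the subculture is susceptible and negative, the gene was lost, and you should sequence the original. If both are repeatedly susceptible, reclassify the isolate and report the retesting.

If resistance holds without a convincing mutation, that is a familiar and publishable result in E. coli. Write "phenotypically colistin resistant, with no known mcr gene detected", give the database version and thresholds, and describe unvalidated mutations as candidates. Report resistance and mcr-1 carriage separately, currently 6/40 and 4/40.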